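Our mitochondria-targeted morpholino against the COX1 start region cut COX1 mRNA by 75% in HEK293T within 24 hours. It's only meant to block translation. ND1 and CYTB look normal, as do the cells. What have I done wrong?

Probably nothing. Morpholinos don't recruit RNase H, but one blocking the COX1 start region can rapidly and strongly lower that mRNA in cells. With ND1 and CYTB unchanged, my best bet is on-target loss, and healthy cells at 24 hours in glucose are expected. Untranslated COX1 mRNA may be less stable, but results with ribosome inhibitors are mixed, so check in your cells.

The artefact to exclude is morpholino carrying over and blocking reverse transcription, particularly if your amplicon is near its binding site. Try an amplicon well downstream, and spike morpholino into untreated lysate before extraction. If the drop persists downstream and the spike does nothing, believe it. A northern blot can settle any ambiguity.

Then carry on, confirming reduced COX1 synthesis by 35S labelling with emetine, or protein loss by western at 48 to 72 hours. Include a control morpholino with the same targeting that binds about 200 nucleotides into COX1. If it spares both synthesis and mRNA, binding alone is unlikely to explain the loss.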